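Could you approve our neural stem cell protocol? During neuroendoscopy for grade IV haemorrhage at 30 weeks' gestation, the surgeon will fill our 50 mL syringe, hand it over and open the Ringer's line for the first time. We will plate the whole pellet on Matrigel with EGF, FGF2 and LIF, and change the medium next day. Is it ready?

The blood alarms most people, but on Matrigel with your medium change these cultures establish without red-cell removal.

With any sample from a washout, I ask when it was taken, because flushing probably finds the accumulated cells already gone. Ventricular lavage gives less than half the CD133-positive fraction of the original cerebrospinal fluid at passage 3. For that to affect you, though, irrigation fluid would have to reach your sample, and your syringe is handed over before any flows.

You have the undiluted first draw, which is the right material. Go ahead, spinning at 370 × g for 10 minutes and seeding later passages at 12,000 cells/cm². Expect a doubling about every four days.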